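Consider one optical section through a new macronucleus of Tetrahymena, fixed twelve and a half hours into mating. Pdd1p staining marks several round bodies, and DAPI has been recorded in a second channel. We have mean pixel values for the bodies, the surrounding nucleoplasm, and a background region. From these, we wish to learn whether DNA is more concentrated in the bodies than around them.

A region's intensity is approximately I = B + kC, where B is background, C is DNA concentration, and k is signal per unit DNA. Writing b for bodies and n for nucleoplasm gives:

R = (Ib − B) / (In − B) = (kb/kn) × (Cb/Cn).

Thus R equals the concentration ratio only if the label reports DNA equally well in both places. Here, DAPI stains bodies weakly while an anti-DNA antibody stains them strongly. Both see the same Cb/Cn, so at least one has unequal k values.

FISH helps decide, because it shows germline-limited DNA accumulating inside. Probably Cb/Cn exceeds 1, and DAPI's kb/kn is small enough to reverse the contrast. That factor's size and cause are unknown, so we can neither divide it out nor assume another dye escapes it.

Therefore, measure R with a sequence-independent antibody to double-stranded DNA over Pdd1p-defined regions, and report DAPI's R alongside. Confirm DNase sensitivity and hybridize for an eliminated repeat. Because the evidence is qualitative and the antibody's k also depends on accessibility and conformation, R remains relative staining.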